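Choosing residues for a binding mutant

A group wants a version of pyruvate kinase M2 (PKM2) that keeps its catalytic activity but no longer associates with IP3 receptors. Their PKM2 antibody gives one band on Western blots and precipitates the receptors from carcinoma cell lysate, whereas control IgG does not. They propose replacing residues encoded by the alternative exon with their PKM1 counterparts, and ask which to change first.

These substitutions assume that the receptors prefer PKM2, which has not been shown. An antibody that distinguishes denatured isoforms can still capture native PKM1, along with its partners, while the IgG lane stays clean.

Before designing mutants, precipitate from wild-type and PKM2-knockout lysates under identical conditions. Blot input, IgG and precipitate for the receptor, PKM2 and PKM1, using selective antibodies on duplicate membranes because the isoforms migrate together. Include PKM1 even if the input appears to lack it, since precipitation concentrates it.

The knockout decides the matter. If PKM1 and the receptor remain in its input but vanish from its precipitate, receptor recovery depends on PKM2. If both persist above IgG, the antibody cross-reacts and the isoform is unresolved, although PKM2 may still associate. Compare the inputs too, because losing PKM2 can raise PKM1 and exaggerate cross-capture.

Finally, pull down each tagged isoform separately at comparable expression. If both recover the receptor equally well, exchanging their residues is unlikely to yield the desired mutant.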